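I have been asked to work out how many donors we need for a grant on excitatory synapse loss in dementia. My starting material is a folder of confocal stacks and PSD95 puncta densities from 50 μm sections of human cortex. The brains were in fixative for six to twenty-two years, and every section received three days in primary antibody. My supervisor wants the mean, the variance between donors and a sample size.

Long-fixed brain can remain unlabeled internally after one incubation, so my variance might reflect antibody access as much as synapses. I will check the stacks for dim centers before calculating anything. If I find them, I will request new sections, given 18–24 hours of ultraviolet light against autofluorescence and then two 72-hour rounds of fresh primary at 1:200, without retrieval or clearing. At 100 μm, I would request three, plus two of secondary. Because support is mainly qualitative, I will confirm uniform labeling before basing donor numbers on the recount.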